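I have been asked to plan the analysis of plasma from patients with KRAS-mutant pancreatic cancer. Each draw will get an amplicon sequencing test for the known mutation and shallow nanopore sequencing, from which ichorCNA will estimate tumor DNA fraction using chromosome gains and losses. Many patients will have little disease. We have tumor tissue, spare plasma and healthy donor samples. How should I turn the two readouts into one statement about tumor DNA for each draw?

My instinct is to call every mutation-negative draw clean and read the other scores as printed. But in RAS/BRAF-mutant colorectal cancer with liver metastases, some plasma that is negative by droplet digital PCR scores above 5% by ichorCNA, probably because tumor DNA was missed. At low burden, ichorCNA also levels off near 5% in some datasets, though it falls much lower in many others. If either carries over to my cancer and instruments, I could discard real signal or report background as disease.

So I need to know how low my own scores can go.

First, I will sequence a few healthy samples kept out of the reference panel used for normalization. Beside them I will run patient samples with small but definite mutant allele fractions, since donors alone can make the floor look too low.

Second, I will plot ichorCNA against the positive allele fractions, giving those below about 5% their own plot. If the points flatten, scores at that height are unquantifiable. If they keep descending, I will impose no 5% cutoff.

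Third, I will pick out mutation-negative draws scoring well above my floor. The chance that a reaction received no mutant molecule is about exp(−300 × nanograms assayed × expected allele fraction). For a diploid heterozygous mutation, I can take half the tumor fraction as the allele fraction. Wherever that chance is appreciable, I will repeat with more DNA.

Fourth, I will search those plasmas for the tissue's own gains and losses, or for a second tumor mutation. Running another estimator on the same nanopore reads would not count, because it would share their artifacts.

I will report matches as supporting a missed mutation and the other conflicts as unresolved. Zero scores will go down as "not detected by copy number," never as tumor-free. The donors and low-burden patients go on the first flow cells.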